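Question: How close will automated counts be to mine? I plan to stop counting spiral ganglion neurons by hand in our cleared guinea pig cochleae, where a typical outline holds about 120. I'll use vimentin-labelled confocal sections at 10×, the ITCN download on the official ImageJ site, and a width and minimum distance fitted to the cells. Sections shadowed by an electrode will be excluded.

Best answer: You are handing a judgement over to a program, having told it how big the objects are but not how convincing they must be. A person ignores faint specks without thinking. Software needs a cutoff to do that, and if you don't supply one, you inherit whatever was built in.

With your download, that is reportedly a threshold of 0.0, with no field for changing it. Counts run about 60% above manual ones, probably because weak intensity peaks get scored as cells. Expect an average near 190 where you would count 120, so that cochleae analysed after the switch would appear to have better neuron survival.

There is a second version of ITCN, from UC Santa Barbara, which lets you set the threshold. Use it at 0.1, and your averages should land close to your hand counts. Check by counting some of the same outlines from every turn without seeing the program's answers. If you can't redo a batch run at 0.0, multiply its whole-cochlea mean by about 0.63 and report that you did. The factor rests on limited evidence, so don't trust it for individual sections.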